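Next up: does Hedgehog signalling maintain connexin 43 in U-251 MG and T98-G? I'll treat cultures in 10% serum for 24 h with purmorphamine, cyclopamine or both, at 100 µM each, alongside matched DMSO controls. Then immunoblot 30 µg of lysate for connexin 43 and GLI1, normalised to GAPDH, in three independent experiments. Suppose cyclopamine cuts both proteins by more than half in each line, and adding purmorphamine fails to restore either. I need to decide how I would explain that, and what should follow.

The tempting explanation is that cyclopamine inhibits Smoothened, GLI1 falls, and connexin 43 follows. That depends on the drug acting selectively. Cyclopamine usually blocks Smoothened at roughly submicromolar to low micromolar concentrations, whereas tens of micromolar can arrest growth and cause apoptosis independently of it. Serum binding lowers free drug, but cannot be relied upon to make 100 µM selective.

Toxicity could readily produce a change of this size. Connexin 43 has a half-life of only a few hours, so reduced synthesis or loss of cell contacts could halve it within a day. GLI1 also turns over quickly, while GAPDH is stable. Equal protein loading and an even GAPDH band would therefore look reassuring even in injured cells, and both lines could share the same injury.

The failed rescue does not settle the matter. Purmorphamine also acts at Smoothened, so excess cyclopamine might simply prevent activation. However, purmorphamine normally works at around 1–2 µM, and at 100 µM it may add its own toxicity. Both compounds are also poorly soluble and may precipitate, leaving their effective ratio unknown. Matched DMSO controls account only for the solvent.

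The likeliest explanation is off-target stress or toxicity, and the result would not show that Hedgehog maintains connexin 43. Repeat with roughly 0.3–10 µM cyclopamine and 0.5–5 µM purmorphamine, sampling at about 6, 12 and 24 hours and checking precipitation, cell number, viability and caspase cleavage. Measure GLI1 and PTCH1 transcripts to establish whether these serum-grown lines have Smoothened-dependent signalling at all. Then confirm with an unrelated inhibitor such as vismodegib or with SMO knockdown, and attempt downstream rescue with active GLI. A Hedgehog role would be supported if connexin 43 falls alongside pathway output in healthy cells and returns with that rescue.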